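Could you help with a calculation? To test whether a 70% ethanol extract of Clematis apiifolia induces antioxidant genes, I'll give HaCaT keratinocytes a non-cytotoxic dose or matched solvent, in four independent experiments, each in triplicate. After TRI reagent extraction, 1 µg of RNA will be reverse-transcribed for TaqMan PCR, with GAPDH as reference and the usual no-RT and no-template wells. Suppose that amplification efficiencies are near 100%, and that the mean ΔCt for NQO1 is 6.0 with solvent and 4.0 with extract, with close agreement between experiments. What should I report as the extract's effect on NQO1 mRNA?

Your ΔΔCt is the extract value minus the solvent value, so 4.0 − 6.0 = −2.0. With efficiencies near 100%, each cycle represents a doubling, and relative expression is 2 raised to the power of 2, or 4. The lower ΔCt means more NQO1 transcript relative to GAPDH.

The main thing that could mislead you is a change in GAPDH itself. To explain the whole result, though, GAPDH would have to fall fourfold per microgram of RNA, which is unlikely at a non-cytotoxic dose. Since you are using equal RNA inputs, that would also be visible as raw GAPDH values about two cycles later in the treated samples.

Plant polyphenols can inhibit reverse transcription or PCR, but removing the medium and extracting with TRI reagent should leave very little behind. Any remainder would have to delay GAPDH two cycles more than NQO1, consistently across experiments, so it isn't a credible explanation either.

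Report that the extract increased NQO1 mRNA about fourfold relative to matched solvent, normalised to GAPDH (ΔΔCt = −2.0, four independent experiments), and give the dose and exposure time. Calculate the confidence interval from the four experimental ΔΔCt values, then convert its limits to fold changes. That result supports induction of this antioxidant gene in HaCaT cells.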